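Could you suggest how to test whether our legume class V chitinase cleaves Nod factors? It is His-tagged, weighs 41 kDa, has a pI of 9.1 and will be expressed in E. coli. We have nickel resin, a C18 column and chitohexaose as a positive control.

Your control and your test are different reactions. Conditions adequate for one can leave the other far below its best. In yeast cell-free protein synthesis, an energy source that loses in desalted extract can win in crude extract, probably because desalting removes something it needs.

Here, customary pH 8 extraction and a pH 5 assay could leave chitohexaose cleavage visible while hiding Nod factor cleavage. You would dismiss a real substrate.

The alternative is demonstrated for just one enzyme, and the decisive change is unknown, so adopt it whole. Extract cold and elute at pH 7.5. Immediately add an equal volume of glycerol and neutralise to pH 7.0. Assay fresh in 25 mM potassium phosphate, pH 7.0, diluting the enzyme strongly to lower the imidazole instead of dialysing.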